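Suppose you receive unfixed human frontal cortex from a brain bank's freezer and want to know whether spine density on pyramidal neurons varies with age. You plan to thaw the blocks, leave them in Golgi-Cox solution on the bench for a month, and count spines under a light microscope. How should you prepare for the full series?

**1. This tissue was frozen unfixed. Why does that matter?**
In human cerebellum stored that way, a month at room temperature reveals roughly a quarter of the neurons that ice-water impregnation does.

**2. Will cortex benefit too?**
Frontal lobe stains cold, but the advantage may not carry over.

**3. How do you choose?**
Pair a few adjacent slabs from one brain, giving one of each 30 days in ice water and the other your usual treatment. Score neurons, spines and dendritic reach blind, at matched depth. Go cold if it shows clearly more with adequate reach. Otherwise, keep the bench method if it stains well.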